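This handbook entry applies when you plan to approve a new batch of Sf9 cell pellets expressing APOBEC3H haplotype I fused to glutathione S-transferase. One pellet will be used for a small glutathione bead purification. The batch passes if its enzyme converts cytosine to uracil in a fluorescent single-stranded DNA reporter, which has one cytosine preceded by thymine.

This Sf9 fusion is active on glutathione beads, yet its activity is undetectable after elution.

1. Assay freshly washed beads, because bound activity dwindles at 4°C.
2. Give a 50% slurry two hours with 100 nM reporter so that uracil can form.
3. Add uracil DNA glycosylase, then mild alkali, to cut edited strands for a denaturing gel.
4. Include inactive E56A beads to expose contaminants and uracil-containing DNA to verify detection.
5. Never reject a batch on eluate alone, since good batches would fail. Pass it when its beads yield cut product above the E56A background.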